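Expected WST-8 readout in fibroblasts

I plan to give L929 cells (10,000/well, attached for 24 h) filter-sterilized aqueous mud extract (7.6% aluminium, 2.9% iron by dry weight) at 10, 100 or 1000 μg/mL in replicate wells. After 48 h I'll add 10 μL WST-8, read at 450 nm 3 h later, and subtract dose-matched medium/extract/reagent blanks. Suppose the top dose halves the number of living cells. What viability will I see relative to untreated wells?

Let's start with what reaches the cells. If those percentages describe the dosed material, 1000 μg/mL carries at most about 2.8 mM aluminium and 0.5 mM iron. Filtration leaves larger mineral particles behind, and at culture pH most remaining metal will be hydrolysed, precipitated or bound to phosphate and protein. Free metal will be far below those totals, and our matched blanks subtract the extract's colour, haze and any direct dye reduction.

Next, living cells supply reducing equivalents, which a mediator carries to WST-8 outside the cell. Could iron divert those electrons, or could colloids capture the mediator or the formazan? Our blanks would miss that, because they make almost no formazan. But turning a true 50% into 35% means losing nearly a third of the signal, which seems unlikely from poorly soluble, protein-coated material in salty medium. The formazan is water-soluble and we read it in the same well, so no washing or extraction step leaves product behind. Adding extract to already developed medium would check for loss of colour, while adding it to untreated cells just before the reagent would also test electron diversion.

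Finally, we divide by the untreated signal. Those cells have had 72 hours to grow and may be near confluence, so three hours of development could push them beyond the linear range. That would flatter the treated wells: a control reading 15% low turns 50% into about 59%. An additional read at one hour will show whether this matters, and we should use it if the controls flatten later.

So we should expect roughly 50% viability at the top dose, assuming the survivors keep about their usual metabolic activity. The blanks are appropriate, and the aluminium and iron contents alone give us no good reason to predict a substantially different number.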